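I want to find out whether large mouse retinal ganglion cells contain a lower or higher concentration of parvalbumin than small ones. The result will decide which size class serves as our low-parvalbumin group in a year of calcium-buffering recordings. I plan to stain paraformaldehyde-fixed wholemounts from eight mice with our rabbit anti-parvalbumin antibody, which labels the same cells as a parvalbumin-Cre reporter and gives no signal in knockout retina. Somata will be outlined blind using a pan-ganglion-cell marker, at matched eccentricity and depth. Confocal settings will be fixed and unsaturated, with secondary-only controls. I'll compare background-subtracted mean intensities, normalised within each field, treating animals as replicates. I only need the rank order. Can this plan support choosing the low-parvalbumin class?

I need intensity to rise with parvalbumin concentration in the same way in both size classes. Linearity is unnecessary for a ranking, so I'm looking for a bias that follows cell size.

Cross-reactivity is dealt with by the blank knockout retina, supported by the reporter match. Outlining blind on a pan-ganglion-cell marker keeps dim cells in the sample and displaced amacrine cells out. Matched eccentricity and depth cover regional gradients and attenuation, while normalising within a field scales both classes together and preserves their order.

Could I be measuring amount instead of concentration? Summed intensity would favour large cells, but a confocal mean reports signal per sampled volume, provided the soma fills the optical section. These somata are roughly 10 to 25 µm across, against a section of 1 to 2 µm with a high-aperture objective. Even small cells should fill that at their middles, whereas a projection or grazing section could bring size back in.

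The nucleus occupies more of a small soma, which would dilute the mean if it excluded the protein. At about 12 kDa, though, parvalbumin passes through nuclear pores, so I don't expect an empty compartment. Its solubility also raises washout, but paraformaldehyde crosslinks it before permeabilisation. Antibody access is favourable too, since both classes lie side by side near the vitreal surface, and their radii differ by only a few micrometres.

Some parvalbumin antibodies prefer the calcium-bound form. That means brightness can depend on the state of the protein, so I have to ask whether anything in the plan shows that it is equally recognisable in both classes. Nothing does. Fixation might preserve different conformations or binding partners in different cell types, and a partly masked protein would still match the reporter and disappear in the knockout. The same bias would survive normalisation and recur in all eight mice.

How serious this gets is beyond what I can derive, and has to be found by testing the reagents. Large ganglion cells can look faint with one parvalbumin antibody and bright with another in the same tissue, even though both label the correct cells. Support for this is sparse and doesn't say which picture is true, but a swing like that could overturn a ranking.

I would not choose from this antibody alone. I'd co-stain with an independent one from another species, preferably recognising a different epitope, and measure both in the same mid-soma outlines, swapping fluorophores in some retinas to exclude channel effects. Close agreement on a clear class difference would justify the choice. Disagreement would mean holding the recordings until mass spectrometry of sorted cells establishes which class has less parvalbumin per volume.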